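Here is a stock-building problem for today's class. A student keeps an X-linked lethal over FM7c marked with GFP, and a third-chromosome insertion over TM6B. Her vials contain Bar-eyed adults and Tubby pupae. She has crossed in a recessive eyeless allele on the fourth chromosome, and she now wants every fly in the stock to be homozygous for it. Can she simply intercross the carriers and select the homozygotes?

Notice where Tubby comes from: it is on TM6B, and her X balancer is FM7c. Bar and Tubby together might suggest FM7-A, a translocation whose X tip and rDNA sit on an unmarked fourth chromosome. FM7-A males need that chromosome, so they cannot be homozygous for another fourth. But FM7c carries its own tip, and her fourth chromosomes assort independently of it. She should go ahead and intercross, expect about a quarter of the offspring to be homozygous, and found the stock with eyeless males and virgin females carrying both balancers.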